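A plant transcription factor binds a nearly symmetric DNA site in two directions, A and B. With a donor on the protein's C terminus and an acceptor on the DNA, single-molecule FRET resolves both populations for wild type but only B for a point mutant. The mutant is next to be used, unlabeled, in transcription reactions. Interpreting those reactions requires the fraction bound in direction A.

The mutant has only ever been observed carrying a dye, whose surroundings differ between A and B.

At equilibrium, the odds of A are f/(1−f) = exp(−ΔG/RT), where f is its fraction and ΔG is its free energy relative to B. Energy contributions therefore multiply the odds. Let m represent the mutation, d the labeling and c their interaction:

- Unlabeled wild type has odds K.
- Labeled wild type has odds Kd.
- Unlabeled mutant has odds Km.
- Labeled mutant has odds Kmdc.

FRET shows that Kd is appreciable and Kmdc is tiny. Neither determines Km, however many molecules are counted. Km could exceed one, leaving A the majority.

Hence we need a dye-independent readout verified to distinguish A from B. Apply it to labeled and unlabeled mutant complexes under matching conditions. Their odds ratio gives the dye bias, dc, whereas comparing the wild-type forms gives only d. Dividing unlabeled mutant odds by unlabeled wild-type odds gives m. For the transcription reactions, report the measured unlabeled fraction, Km/(1+Km).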